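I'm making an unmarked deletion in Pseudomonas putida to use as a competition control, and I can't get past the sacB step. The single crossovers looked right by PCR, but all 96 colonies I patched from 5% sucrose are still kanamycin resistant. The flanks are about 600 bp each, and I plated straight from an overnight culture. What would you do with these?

My best bet is that the sucrose isn't killing, so your colonies are still single crossovers. Selection with sacB is often weak in P. putida, and 5% is on the low side. If the overnight contained kanamycin, that would also have removed the recombinants you wanted.

To check, streak a few of the 96 alongside the original integrant and wild type on salt-free LB with 10 to 15% sucrose. If only the wild type grows well, your selection was too gentle. If the patched colonies thrive but their parent dies, they have inactivated sacB and can be discarded. If the parent also thrives, try another integrant. Put the wild type on your kanamycin plates too (50 µg/mL), since a bad batch would make everything look resistant.

Meanwhile, I'd restart from the single crossovers:

1. Streak purify three or four independent integrants and use the most sucrose sensitive.
2. Grow them overnight in LB without antibiotic, then passage once or twice at 1:1000 to allow the second crossover.
3. Plate tenfold dilutions on 10 g/L tryptone, 5 g/L yeast extract and 15% sucrose agar, with no NaCl. Add filter-sterilised sucrose after autoclaving. Plate without sucrose too, and look for at least a hundredfold difference in counts.
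4. Incubate at 25 to 30°C for up to two days, then patch about 50 colonies of various sizes with and without kanamycin.
5. Screen the sensitive ones with primers outside both flanks, and sequence the product. For a neutral deletion, roughly half should be mutants and the rest wild type.

Your 600 bp flanks are fine. Even an essential gene would give kanamycin-sensitive wild-type revertants, so this result is no reason to change the target.

If it still fails, try 25% sucrose, or move the same flanks into pEMG and resolve with I-SceI from pSW-I, which works well in P. putida. Cure the helper plasmid before running competitions.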